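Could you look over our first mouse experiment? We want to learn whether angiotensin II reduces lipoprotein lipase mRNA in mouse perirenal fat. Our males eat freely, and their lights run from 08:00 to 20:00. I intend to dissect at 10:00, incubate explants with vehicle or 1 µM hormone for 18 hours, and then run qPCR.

Make 14:00, six hours after lights-on, your provisional collection time, and keep food available. Even in fed rats, suppression depends on when the fat is removed. It appears at mid-light and lights-off but is lacking at lights-on and mid-dark, apparently following the signaling enzyme phospholipase C β4. Your 10:00 slot could therefore miss a real effect.

The rat evidence is modest and may not transfer to mice. Pilot collections at 08:00, 14:00, 20:00 and 02:00, splitting each mouse's fat between vehicle and hormone, and compare suppression across times before committing.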